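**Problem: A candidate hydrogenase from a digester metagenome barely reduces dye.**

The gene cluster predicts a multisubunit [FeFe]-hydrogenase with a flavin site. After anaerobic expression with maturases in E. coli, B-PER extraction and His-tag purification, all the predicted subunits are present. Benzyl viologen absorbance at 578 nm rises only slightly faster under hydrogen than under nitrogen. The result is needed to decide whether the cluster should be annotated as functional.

A hydrogenase complex can come off a column looking complete after detergent lysis has removed almost all its activity. A weak signal therefore cannot yet count against the annotation.

**Remedy.** Repeat the extraction by sonication, and change the buffer at the same time.

1. Suspend argon-flushed cells in nitrogen-saturated buffer containing 1 mM dithiothreitol, 2 mM flavin mononucleotide, 50 mM Tris-HCl (pH 7.5), 150 mM NaCl and 25 mM imidazole, with lysozyme and DNase I.
2. Sonicate under argon below 10 °C at about 20% amplitude, cycling 5 seconds on and off until protein release stops rising. These gas precautions can make a glovebox unnecessary.
3. Centrifuge in sealed tubes, purify promptly and determine specific activity in both lysate and eluate. Confirm by measuring hydrogen production from reduced methyl viologen.

**Limits.** How widely this sensitivity occurs is unknown. To check your candidate, lyse half a pellet by each method with matching additives. Certain hydrogenases reportedly last longer with fresh dithionite, so test buffers containing and lacking it if your resin allows.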